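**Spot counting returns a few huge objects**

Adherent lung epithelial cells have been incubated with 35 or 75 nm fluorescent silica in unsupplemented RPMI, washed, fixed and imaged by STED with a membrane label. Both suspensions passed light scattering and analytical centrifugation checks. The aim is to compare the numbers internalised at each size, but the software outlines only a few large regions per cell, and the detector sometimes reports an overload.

**Likely cause.** Without serum, silica can build micrometre-sized agglomerates on membranes and cling to glass through washes. Measurements of the suspension miss these surface events. Changing settings will not rescue the slides, because weaker excitation loses individual particles and watershed finds no intensity minima within the clumps.

**Remedy.** Repeat the exposure with serum, whose proteins probably stabilise the particles and reduce adhesion.

1. Calculate equal number doses from N = C/(ρπd³/6), where C is mass concentration, ρ is about 1.8 g/cm³, and d is the diameter by electron microscopy. For 9 × 10¹⁰ particles/mL, use about 3.6 µg/mL at 35 nm and 36 µg/mL at 75 nm.
2. Just before use, dilute the aqueous stocks into medium containing 10% fetal bovine serum.
3. Exchange the growth medium for 1 mL of suspension per well in a 12-well plate. After five hours at 37 °C in the CO₂ incubator, wash twice and fix.
4. Examine a trial coverslip, and accept the preparation only if it shows separate spots without large surface deposits. Light scattering cannot replace this check, especially as serum proteins can mask small particles. Reduce the dose if deposits remain, and verify intact membranes with a lactate dehydrogenase assay.
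5. Image entire cells at about 30 nm per pixel and 130 nm per slice. Deconvolve, threshold by Otsu's method, and split by watershed. Retain only objects completely enclosed by the filled membrane outline.
6. List object counts separately from particle estimates. For a cluster of width w, give the chain, sheet and sphere values, w/d, 0.91(w/d)² and 0.74(w/d)³. Blur and bleaching make this range approximate.

**Limits.** Support for this recipe is limited, so repeat the trial coverslip whenever the cells or particle coating change. The counts apply to exposure with serum. If serum must be omitted, high doses of small particles may damage membranes, and only qualitative confocal imaging may be practical.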